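Does a treatment keep working for as long as it is applied? In young female fruit flies held in cold, short days, egg development is most suppressed at around three weeks. Yolk then returns without any warming, probably because the arrest weakens.

Likewise, a drug that removes acidity from cell compartments can spare a virus's final yield if present all along, but slash it if introduced midway, possibly because cells adjust to long exposure. Both sustained treatments can conceal a strong response.

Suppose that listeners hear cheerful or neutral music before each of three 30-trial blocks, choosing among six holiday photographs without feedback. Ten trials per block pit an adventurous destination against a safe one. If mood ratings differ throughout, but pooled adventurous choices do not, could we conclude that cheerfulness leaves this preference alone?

Two thirds of these trials follow a repeated stimulus, and repetition often blunts a response. Like prolonged cold or drug, the music may lose its hold, so the null could hide an early effect.

With film clips, ratings can keep responding while the effect on choices dwindles, for reasons unknown. Even spreading may cost a third to a half of that effect. With music this is only a suspicion, so proceed as follows.

1. Leave the conclusion open, whatever the ratings show.
2. Pilot with items counterbalanced, and plot the choice difference by block.
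3. Unless it is stable, put the critical trials after the first excerpt and preregister that contrast.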